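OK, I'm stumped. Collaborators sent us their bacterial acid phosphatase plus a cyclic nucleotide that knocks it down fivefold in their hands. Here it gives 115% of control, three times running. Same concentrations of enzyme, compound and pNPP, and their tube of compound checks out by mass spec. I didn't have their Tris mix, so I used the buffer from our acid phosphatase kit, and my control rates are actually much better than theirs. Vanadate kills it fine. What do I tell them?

Tell them you haven't yet repeated their conditions, and that the buffer's pH is the likely explanation. A cyclic nucleotide can inhibit a bacterial acid phosphatase at pH 8 yet do little, or even stimulate it, near its acidic optimum, so you may both be right. Acid phosphatase kits usually use citrate at about pH 4.8, whereas a Tris mix is probably at pH 7 or above, unless it is something like Tris-acetate or Tris-maleate. Your better control rates fit with being nearer the enzyme's optimum. Vanadate shows that the assay detects inhibition, but it says little about how a nucleotide will bind.

The difference could act in three ways, likeliest first:

1. The pH may alter binding or turnover by changing the charge on active-site groups. The mechanism is uncertain, and you'll need to test whether your enzyme behaves this way.
2. Their mix may contain magnesium or another metal needed for binding, which your buffer lacks or citrate chelates. Citrate can also occupy phosphate-binding sites.
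3. The Km for pNPP may be lower in your buffer, so the same substrate concentration outcompetes the inhibitor more effectively.

Ask for their exact recipe, including pH, additives, temperature and preincubation, and ideally an aliquot. Run a compound dilution series in both buffers on one plate, each with its own solvent controls and no-enzyme blanks. Incubate longer if the Tris signal is weak. Stop everything with excess NaOH, because nitrophenol's colour depends on pH, and keep conversion below about 10%.

If inhibition returns in their buffer, compare acetate at pH 5, MES at pH 6 and HEPES at their pH, each with and without any metal they use. Recovery in acetate implicates citrate, while recovery only at higher pH implicates pH itself, so do further inhibition work there. Lowering pNPP to around the Km in each buffer tests the third possibility. If their own buffer fails too, swap enzyme aliquots and compare protocols step by step. The 115% may be real activation, but check that it is dose dependent against those blanks. If it is, and the enzyme is tagged, also try tag-free protein and size-exclusion chromatography, since a tag can alter subunit assembly and the response to a ligand.

You could write: "We see no inhibition in our acidic kit buffer, and possibly slight stimulation, although the enzyme is active and the compound's mass is correct. We suspect the effect depends on pH. Could you send some of your Tris mix and its recipe so we can compare them directly?"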